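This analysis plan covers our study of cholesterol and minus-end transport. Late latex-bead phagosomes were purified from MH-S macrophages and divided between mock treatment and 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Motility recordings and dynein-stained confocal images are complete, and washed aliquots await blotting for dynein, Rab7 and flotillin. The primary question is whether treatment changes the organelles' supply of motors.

Lanes will be matched for bead count by calibrated OD600, and each protein will be reported independently. We anticipate losing approximately half the Rab7 and flotillin while keeping dynein, so normalizing to either would create an artificial twofold rise (1/0.5). Evidence across laboratories is inconsistent, and these lanes will test that expectation.

Reduced motility will not count as motor loss, because bound dynein can disperse. We will score at least 20 masked circumference profiles per group, interpreting a stable mean with a reduced within-profile standard deviation as evidence of declustering.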